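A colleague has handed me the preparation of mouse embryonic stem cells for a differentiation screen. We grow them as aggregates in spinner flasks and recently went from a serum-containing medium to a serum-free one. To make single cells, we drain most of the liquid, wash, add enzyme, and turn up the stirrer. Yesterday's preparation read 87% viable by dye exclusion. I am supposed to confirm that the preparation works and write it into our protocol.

A quick approval would treat 87% viable as though 87% of the culture had survived. The dye only classifies cells that still exist. I could get that reading with half the flask reduced to debris.

I need to know what was there before the stirrer sped up. Next time, I will sample the evenly suspended aggregates and note the volume left. The sample gets the same enzyme, temperature, and time in a tube, with occasional flicks and pipetting only at the end. After correcting its count to the original sample volume, I will calculate percent recovery as 100 × harvested cells / (culture cells per mL × volume left). Replicate flasks in the serum medium will set my pass mark.

If the tube gives far more cells per mL of culture, digestion time cannot easily explain it. I would suspect that the new medium leaves cells more sensitive to shear, and try slower stirring or digestion outside the flask. Neither fix is established, and I am borrowing this concern from limited experience with human cells, so my own counts must decide.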